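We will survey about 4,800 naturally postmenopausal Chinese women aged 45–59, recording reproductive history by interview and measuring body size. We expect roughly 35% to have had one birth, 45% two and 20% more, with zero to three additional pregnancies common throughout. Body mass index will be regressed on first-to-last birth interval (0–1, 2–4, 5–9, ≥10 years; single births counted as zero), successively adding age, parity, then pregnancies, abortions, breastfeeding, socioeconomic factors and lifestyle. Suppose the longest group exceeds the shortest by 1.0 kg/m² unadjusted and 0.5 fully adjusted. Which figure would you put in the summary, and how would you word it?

Let's start with what each figure compares. The unadjusted 1.0 sets women with long childbearing spans against a group made up mostly of women with one birth. It therefore mixes interval with parity, age and social circumstances. The 0.5 is closer to our question of whether interval is associated with body mass index beyond those things.

Could interval, parity and pregnancies be too entangled to separate? They will certainly correlate, but women with two births can have them two or twelve years apart, and additional pregnancies vary at every parity. Suppose, roughly, that we have 1,700 women in the shortest group, 400 in the longest and a standard deviation of 3 kg/m². The crude standard error is about 0.17, and even tripling the variance takes it only to about 0.3. That could make the confidence interval include zero, but it wouldn't bias the estimate or justify returning to the crude one. If pregnancies equal births plus abortions exactly, we simply drop one redundant term.

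We should also look at the reference group. Few women with several births will have a span of 0–1 years, so separating that category from having one child relies on those few, or on how we model parity. This limits how literally we can read the contrast as spacing. Repeating the analysis among women with at least two births, using 2–4 years as the reference, would show whether the gradient holds there.

We'd put the fully adjusted 0.5 in the summary, with its confidence interval: "Women with at least ten years between first and last births had a mean body mass index 0.5 kg/m² higher (95% CI, X to Y) than women with an interval of 0–1 years, most of whom had one birth, after adjustment for age, parity and other reproductive, socioeconomic and lifestyle factors." We'd give the 1.0 in the results and describe the finding as a modest cross-sectional association.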